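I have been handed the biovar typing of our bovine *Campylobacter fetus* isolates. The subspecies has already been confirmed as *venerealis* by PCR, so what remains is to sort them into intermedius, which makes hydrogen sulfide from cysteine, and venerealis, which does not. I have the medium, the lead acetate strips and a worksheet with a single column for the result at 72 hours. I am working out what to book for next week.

I should book five days of incubation and treat any strip still white at 72 hours as pending. About a fifth of intermedius isolates look negative that early, even when growing well, so following the worksheet would have me calling them venerealis. I will add a day-five column and count blackening on either day as intermedius, provided my uninoculated control stays clean. That recovers most of them. Whatever remains white gets the L-cysteine transporter PCR, where 714 bp means intermedius and 310 bp means venerealis. Until then, I can only write "presumptive venerealis".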